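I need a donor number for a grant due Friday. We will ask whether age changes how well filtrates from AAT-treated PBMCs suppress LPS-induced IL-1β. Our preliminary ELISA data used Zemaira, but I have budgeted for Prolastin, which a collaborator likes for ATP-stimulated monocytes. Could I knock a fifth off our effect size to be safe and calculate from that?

No, because the expected suppression with Prolastin is near zero. This effect tracks free Cys232 thiol, which is scarce in Prolastin and abundant in Zemaira after its reducing purification step. Your collaborator's ATP assay favors oxidized AAT, reversing the order.

Budget for thiol-rich material, with Prolastin as a comparator. Assay each buffer-exchanged lot fluorimetrically and calculate blank-corrected thiol molarity over protein molarity (4 mg/ml is about 77 µM), using your active lot as the benchmark. The supporting evidence is sparse, so make the final donor number conditional on a pilot with the purchased lot.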